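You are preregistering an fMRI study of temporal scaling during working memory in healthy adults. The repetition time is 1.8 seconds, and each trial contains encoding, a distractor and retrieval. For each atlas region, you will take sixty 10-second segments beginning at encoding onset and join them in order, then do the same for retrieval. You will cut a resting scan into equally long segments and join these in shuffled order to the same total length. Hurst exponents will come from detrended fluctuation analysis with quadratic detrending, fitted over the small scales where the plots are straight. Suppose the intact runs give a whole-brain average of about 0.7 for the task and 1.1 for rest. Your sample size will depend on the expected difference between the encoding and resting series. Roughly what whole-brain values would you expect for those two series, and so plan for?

Ten seconds at this repetition time is only five or six samples, so each joined series has about 330 points and a seam every five or six. Quadratic detrending needs windows of at least about that length. Nearly every window I fit will therefore contain a seam, and I cannot assume that the intact exponents carry over. Cutting does little harm when the retained pieces are much longer than the fitted scales, but mine are not.

Does shuffling drive rest to 0.5? It does at scales spanning many segments, where the pieces are effectively independent. My fit, however, uses small scales, perhaps six to twenty samples. The hemodynamic response makes neighboring samples similar, and each segment carries its own offset from slower fluctuations. The joined signal thus resembles a series of short, smooth stretches separated by jumps. Over short distances, accumulating jumps behave somewhat like a random walk, whose exponent is 1.5, before the curve bends toward 0.5. Measurement noise lowers the slope, so a straight-looking stretch near 1 is plausible without any long memory.

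Encoding gets much the same structure. Keeping trials in order preserves some slow dependence, but removing the distractor and retrieval periods still joins samples that were far apart in time. The intact value of 0.7 reflects the full trial cycle, which I have now cut up, and differences in baseline between trials become abrupt steps. I expect that to raise the small-scale slope. A repeated evoked response could hold it down somewhat, which makes encoding the less certain prediction. Both exponents will largely reflect the shared segment length and hemodynamic smoothing, so powering for the intact gap of 0.4 could leave the study far too small.

I would plan for about 1.0 for encoding and 1.1 for rest, with each uncertain by roughly 0.2 and a difference that could be near zero. Before fixing the sample size, I would put the intact runs through this exact cutting and fitting procedure to check that 0.1 gap and estimate its variability.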